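A method that cannot separate the members of a group reports too few things, each containing too much. Today I read about fish surveys in which sightings become fewer and larger with distance while total biomass stays level. Spotters probably lump distant schools together, so correcting for the apparently missed sightings adds fish that were already counted.

Microscopists counting silica nanoparticles in cells have related trouble. A suspension can look well dispersed in serum-free medium and still clump on cell surfaces, and even a small spot can hide several particles. Neither a sighting nor a spot is necessarily one unit.

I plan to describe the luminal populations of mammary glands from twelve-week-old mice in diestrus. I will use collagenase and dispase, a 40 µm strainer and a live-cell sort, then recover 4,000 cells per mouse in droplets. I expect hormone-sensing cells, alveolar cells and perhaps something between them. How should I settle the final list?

The barcode is my sighting, and it too may cover several close neighbours. An attached pair would give one RNA-rich profile with both programs, which I might call an intermediate. Trusting the loading table would be like trusting the particle suspension, since it says nothing about sticking that happens elsewhere. Nor can I fall back on totals as the surveyors do, because I need individual identities.

Even sorted epithelia can give doublet estimates near 30%, probably because tight junctions resist digestion. Any mixed cluster therefore starts as suspected doublets. Working mouse by mouse, I will score cell cycle and retain proliferating cells, then run DoubletFinder at a 20% expected rate. I will also average the two parents' mean normalized profiles. I will remove a cluster that matches this synthetic pair at a correlation of 0.99 or better, beyond either parent alone, provided it also collects the doublet calls, exceeds both parents in UMIs and genes, and has no markers of its own.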